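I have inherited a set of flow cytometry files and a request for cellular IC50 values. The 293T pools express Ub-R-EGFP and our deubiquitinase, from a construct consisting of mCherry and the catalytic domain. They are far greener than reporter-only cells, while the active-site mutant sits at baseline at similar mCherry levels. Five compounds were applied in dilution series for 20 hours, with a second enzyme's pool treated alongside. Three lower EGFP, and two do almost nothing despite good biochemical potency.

Could those two flat curves be false negatives? That happens when an enzyme is held on the reporter by a tight binder such as vhhGFP4. The bound fusion can preserve EGFP without cutting ubiquitin, so inhibition barely registers, and the remedy is to weaken the binder.

Our construct is only mCherry and a catalytic domain. It has no tether, it rescues well without one, and the dim mutant confirms that rescue needs catalysis. I can analyze these files in the ordinary way.

I will gate on live single cells and apply the same mCherry-positive gate throughout. For each well, I will divide mean EGFP by the mean of the untreated wells on that plate. I will then plot this fraction against log concentration and fit a four-parameter logistic curve, reporting the midpoint as the IC50 with its confidence interval. The mutant shows me roughly where complete inhibition should land. If a curve never approaches a lower plateau, I will flag its estimate as poorly constrained.

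I will also inspect mCherry and cell counts across the doses, because dying cells or falling enzyme expression could mimic inhibition. The second enzyme's pool gets the same analysis. Any compound that dims both pools needs follow-up for broad inhibition or a nonspecific effect.

For the two flat curves, I will report an IC50 above the highest concentration tested. That is believable, since compounds can be hundreds of times less potent in cells than against purified protein. These files cannot tell me whether entry, efflux or stability is responsible.

My summary will note that the readout reflects rescue of an artificial substrate carrying K48-linked chains, so effects on natural substrates need their own measurement. No new cloning is needed, and I can start fitting this afternoon.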